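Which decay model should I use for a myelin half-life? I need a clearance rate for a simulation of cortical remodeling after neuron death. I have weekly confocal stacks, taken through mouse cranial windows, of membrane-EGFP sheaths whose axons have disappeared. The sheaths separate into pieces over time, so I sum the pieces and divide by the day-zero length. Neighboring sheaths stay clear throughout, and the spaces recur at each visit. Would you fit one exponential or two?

Check the lengths before fitting either. After axon loss, bright pieces can remain joined by dim membrane that two-photon imaging detects and confocal can miss. Your sums are probably too small, making the half-life too short, and dimming could masquerade as a fast clearance phase. Clear neighbors do not exclude this because only affected sheaths dim. A bridge below the detection limit can also be missed every week.

Collect the series for fitting with two-photon excitation at 920 nm, baseline included. Optimize power, averaging, and threshold on sheaths already lacking axons. Review each space in individual high-contrast slices, and include any connecting membrane in the trace. Leave out only receded ends and signal-free spaces above the working cutoff of about 1.5 µm. Fit your models to 100 × current length / baseline length.

There is no established correction factor, as the evidence is qualitative and even two-photon may overlook membrane. Scan degenerating and healthy sheaths in both modes during one visit. A confocal deficit restricted to the former estimates your bias. Meanwhile, your existing lengths are likely lower bounds that can still show sheaths outlasting axons.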